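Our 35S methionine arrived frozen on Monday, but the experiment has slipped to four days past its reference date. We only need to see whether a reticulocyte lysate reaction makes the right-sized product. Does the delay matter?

No, go ahead. The half-life of 35S is about 87 days, so four days past the reference date you still have about 97% of the stated activity. Use your usual amount, typically 1 to 2 µL of a 10 mCi/mL stock per 50 µL reaction, and your usual exposure.

Keep it at -80 °C until then. Thaw and open it in a fume hood, since volatile radioactive products build up in the vial, and aliquot the remainder, because repeated thawing encourages oxidation. Include a no-template reaction and the kit's positive control so you can tell your product from background bands.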